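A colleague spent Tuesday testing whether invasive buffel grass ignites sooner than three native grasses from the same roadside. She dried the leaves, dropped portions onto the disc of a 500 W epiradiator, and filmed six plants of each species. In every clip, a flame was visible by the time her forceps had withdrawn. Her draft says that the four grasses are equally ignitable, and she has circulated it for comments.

The first impulse is to add plants or borrow a high-speed camera, but neither is likely to help. The disc lit these thin leaves as quickly as she could place them, so any differences were squeezed towards zero. Her clips cannot show that the species are equal.

She should repeat the work with less intense heating, resting 0.2 g of 2-cm pieces on 2-mm wire mesh about 1 cm above the disc. Before loading, she should confirm 370–400 °C at the mesh by thermocouple, with a constant vertical airflow of 0.1 m/s. Delays should then be around 1–4 s, which she can count at 25 frames per second.

Support for those exact settings is slim, so she should begin with her finest and coarsest material. Instant flames call for a higher mesh, and smouldering alone calls for a lower one. She can then hold the height constant and let the pilot scatter determine the number of plants. Adding fresh leaves would reveal the contribution of moisture, although claims about entire tussocks would need whole-plant burns.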